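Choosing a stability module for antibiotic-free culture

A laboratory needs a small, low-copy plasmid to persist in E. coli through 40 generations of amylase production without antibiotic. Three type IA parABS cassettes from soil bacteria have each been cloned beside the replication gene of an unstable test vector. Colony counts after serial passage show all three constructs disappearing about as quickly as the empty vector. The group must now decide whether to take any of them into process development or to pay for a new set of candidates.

Such counts reflect both how well a cassette distributes plasmids and how much it disturbs them. ParB loads at parS and spreads for kilobases, so it can silence replication or marker genes and hide good partitioning. Neither terminators nor spacers offer dependable protection. Retest before rejecting any candidate.

Place each complete cassette, including its promoter and parS, between two symmetric, high-affinity lac operators. Leave the origin, replication genes, marker and reporter outside. Above all, add lacIq to the backbone, because the barrier is bound LacI and the host's supply cannot be relied on. Extra repressor can decide whether most cells lose the plasmid or keep it. Grow without lac inducers.

Compare empty and cassette vectors, each with and without lacIq, in three independent cultures. At 0, 20 and 40 generations, divide plasmid-bearing colonies by all colonies on nonselective plates. Check copy number by qPCR.

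Shortlist cassettes by their advantage over the empty lacIq vector. Evidence for this design is narrow, so confirm the choice in the production strain, keeping the operators and lacIq.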